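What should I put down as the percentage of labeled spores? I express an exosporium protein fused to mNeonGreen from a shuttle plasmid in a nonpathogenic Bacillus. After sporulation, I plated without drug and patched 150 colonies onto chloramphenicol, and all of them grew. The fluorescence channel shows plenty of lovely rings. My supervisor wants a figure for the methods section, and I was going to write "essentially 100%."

Count the labeled spores directly, and use a single-copy chromosomal fusion if the percentage matters. Plasmid strains can produce many dark spores even when over 99% are resistant, because carrying a marker does not guarantee making and assembling the fusion. Your fluorescence channel hides those spores. Select a few hundred in brightfield, score them against an untagged control, and report fluorescent spores divided by total scored. Integration usually gives dimmer rings but labels over 90%. That figure comes from exosporium proteins in one species, so count your integrated strain too.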